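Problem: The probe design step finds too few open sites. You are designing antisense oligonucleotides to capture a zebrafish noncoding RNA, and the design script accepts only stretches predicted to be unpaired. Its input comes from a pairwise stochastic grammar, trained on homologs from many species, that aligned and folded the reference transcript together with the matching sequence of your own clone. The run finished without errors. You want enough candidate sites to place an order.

Likely cause: The two inputs are identical. A grammar trained on diverged homologs can apparently learn to treat conservation as evidence of pairing. When even the loops match perfectly, it may add false pairs that hide usable sites. Relaxing the probe filters would leave those pairs in place.

Fix: Refold the transcript with the single-sequence grammar and repeat the design. Better still, replace the clone sequence with a homolog of about 55–80% identity.

To confirm: Fold RNAs of known structure alone and against themselves, using grammars trained on the same structures. Calculate sensitivity (correct/reference pairs) and positive predictive value, or PPV (correct/predicted pairs). Sensitivity divided by PPV gives predicted pairs per reference pair. If duplication raises that ratio while sensitivity holds steady, the model is overcalling. Expect PPV to fall by up to about ten points. If sensitivity drops sharply, check the implementation instead.

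Limits: The evidence comes from one grammar on short RNAs, and your transcript may really be highly structured, so test the probes experimentally.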